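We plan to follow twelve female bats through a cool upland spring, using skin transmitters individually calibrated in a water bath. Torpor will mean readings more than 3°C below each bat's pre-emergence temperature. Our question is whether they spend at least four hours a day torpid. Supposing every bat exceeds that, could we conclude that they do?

Most people would ask whether the transmitters read true, but your calibration covers that.

More interesting is that your reference comes from the animal being judged. If a reference shifts with the state under study, it conceals part of that state. Bats at cool sites can stay cold for days and register cold skin even at emergence, so both pre-emergence and modal anchors can hide torpor. For estimating durations, a workable alternative is each bat's 80th percentile minus 3°C, provided that percentile is truly warm.

Your anchors may well be low. To mislead you, though, the error must be able to reverse your answer, and you are asking only about a minimum. Lowering a cutoff can remove torpid minutes but never add them. A bat that passes four hours with a low anchor would also pass with a correct one. Use your planned rule, and if all twelve exceed four hours, draw your conclusion.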